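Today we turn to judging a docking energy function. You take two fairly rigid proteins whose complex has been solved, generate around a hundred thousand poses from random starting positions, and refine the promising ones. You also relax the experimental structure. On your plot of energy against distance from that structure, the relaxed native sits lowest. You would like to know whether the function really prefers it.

Remember that you gave the native its funnel, while its rivals depended on lucky starts. Deeper wrong funnels can go unseen, and neither polishing clusters nor splitting the run reveals places you never visited. Generate rivals by low-resolution replica exchange, swapping among three temperatures so the partners repeatedly separate and rebind. Refine all but the hottest and plainly unfavourable poses exactly as you refine the native. A clearly deeper wrong basin fails the function. Pass it, provisionally, only when independent simulations populate the same funnels and the native remains clearly lowest.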